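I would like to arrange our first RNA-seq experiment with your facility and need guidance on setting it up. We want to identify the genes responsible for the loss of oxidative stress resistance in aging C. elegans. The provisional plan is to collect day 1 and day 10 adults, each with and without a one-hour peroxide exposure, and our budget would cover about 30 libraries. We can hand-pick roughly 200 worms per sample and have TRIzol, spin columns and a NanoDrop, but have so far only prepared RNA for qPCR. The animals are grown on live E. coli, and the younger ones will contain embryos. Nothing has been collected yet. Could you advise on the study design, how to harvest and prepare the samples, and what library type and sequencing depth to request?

First, confirm when resistance falls. Peroxide resistance can rise before declining, sometimes until about day 10 with severe exposure, so days 1 and 10 might not capture a loss. This varies between labs and assays, so measure survival on days 1, 3, 5, 8, 10 and 12 with your own strain and peroxide, going later if needed. Choose a dose that leaves every age alive after an hour, piloting roughly 0.5 to 5 mM.

I then suggest five independent cohorts at three ages, each split into peroxide and mock treatments, giving 30 libraries. Use the age of peak resistance, a clearly less resistant old age, and one between to help separate early changes from late consequences.

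Embryos are your main confounder. I would use a temperature-sensitive sterile strain such as CF512, raised at 25°C and returned to 20°C as adults. If you need N2, transfer daily and interpret germline and embryonic genes cautiously. Stagger cultures so all ages are harvested together.

Your 200 worms per sample are sufficient. Wash three times in M9 before exposure, since bacteria degrade peroxide. Afterward, rinse quickly, add 1 mL TRIzol and freeze. Freeze, thaw and vortex five times, extract with chloroform, and column-purify with DNase, balancing groups across batches. Practice on spare old worms first. Aim for at least 200 ng with RIN above 8, and request Qubit and TapeStation checks, as NanoDrop cannot assess integrity.

Request stranded poly(A) libraries, which exclude most bacterial RNA, with 20 to 25 million paired 100-base reads each. Choose worm-specific rRNA depletion only for degraded RNA or nonpolyadenylated transcripts.

In DESeq2, model cohort, age, treatment and the age by treatment interaction. Genes that lose induction are candidates, and RNAi followed by survival assays will test whether they are responsible.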